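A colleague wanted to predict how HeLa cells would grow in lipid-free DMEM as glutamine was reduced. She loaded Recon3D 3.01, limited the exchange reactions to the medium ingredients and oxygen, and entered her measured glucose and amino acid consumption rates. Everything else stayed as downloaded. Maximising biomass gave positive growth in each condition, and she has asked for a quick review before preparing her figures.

These predictions need rerunning, because a default triglyceride sink can run backwards and feed the cells carbon and energy absent from DMEM. Simply closing it will abolish growth. Biomass phospholipids require the placeholder acyl groups Rtotal, Rtotal2 and Rtotal3, which this release cannot build from its own fatty acids.

She should close sinks and demands, retain her medium and secretion bounds, and add three cytosolic reactions:

- Stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
- Rtotal-CoA ↔ Rtotal2-CoA
- Rtotal-CoA ↔ Rtotal3-CoA

One unavailable donor stops the whole pool, so she should test each with a temporary demand. The octadecadienoyl isomer deserves particular attention, since human cells cannot synthesise linoleate. She should then confirm phospholipid production and growth, and check that shutting all uptake leaves no ATP or carbon production.

The equal donor shares are an assumption, best replaced by measured composition with CoA kept balanced. She can then repeat the glutamine series, bearing in mind that restored growth does not validate the lipid fluxes.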